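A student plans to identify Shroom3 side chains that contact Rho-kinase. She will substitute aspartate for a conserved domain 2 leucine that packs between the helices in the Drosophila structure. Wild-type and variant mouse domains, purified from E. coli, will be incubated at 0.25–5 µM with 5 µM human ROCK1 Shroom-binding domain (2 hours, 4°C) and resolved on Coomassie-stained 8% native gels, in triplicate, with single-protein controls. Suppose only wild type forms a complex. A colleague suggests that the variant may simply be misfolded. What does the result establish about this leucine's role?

A native gel reports whether two proteins stay together long enough to migrate as a new band. That band disappears if a contact side chain is removed, but also if the structure presenting the binding surface is damaged.

The leucine's position makes the second explanation serious. A side chain packed between helices is largely unavailable to a partner, and aspartate puts a shorter, charged group into that hydrophobic space. This typically costs several kilocalories per mole, roughly enough to disrupt local packing or helix pairing. If the leucine never touched ROCK1, the expected gel would still show a complex with wild type alone.

The single-protein lanes could expose gross aggregation, but a soluble, sharp band does not demonstrate correct folding. Altered mobility would also be ambiguous, since the substitution changes charge. Incubation at 4°C may limit global unfolding, but it cannot restore the missing packing.

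The colleague's objection therefore holds. The result establishes that the aspartate variant fails to form a gel-stable complex at these concentrations, most likely through structural disruption, and it does not identify a Rho-kinase contact. Circular dichroism with thermal melting, size-exclusion chromatography with light scattering, and limited proteolysis should be compared with wild type, although normal helicity alone would not exclude local distortion. To map contacts, she should substitute conserved, exposed residues and look for variants that lose binding while retaining wild-type stability and oligomeric state.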